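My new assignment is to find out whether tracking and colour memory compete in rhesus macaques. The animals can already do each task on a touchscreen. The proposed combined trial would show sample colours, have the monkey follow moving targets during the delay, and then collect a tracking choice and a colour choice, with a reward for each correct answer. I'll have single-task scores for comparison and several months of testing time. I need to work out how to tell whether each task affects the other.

In human adults, tracking inside a colour memory delay often shows no cost even though memory worsens. Both tasks worsen when they share a start and a probe display and only one answer is required. I don't know whether macaques behave likewise, but it is a reason to compare designs before trusting an intact tracking score.

I'll calibrate each task alone to about 70% correct for each animal. Then I'll train a version in which colours and targets appear together, both probes appear together, and only afterwards a cue requests one randomly chosen answer. I'll pilot it alongside the nested version, with equal target numbers and exposures, one question in each, and visually identical single-task baselines.

For every monkey, I'll subtract dual-task from single-task log odds, using ln[p/(1−p)] for accuracy p.

Tracking costs in both versions would let me use either. A cost in just one would make that my design, with concurrent cues staggered before any claim about shared storage. If neither shows one, I'll check for ceiling performance and run more trials before deciding on independence.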